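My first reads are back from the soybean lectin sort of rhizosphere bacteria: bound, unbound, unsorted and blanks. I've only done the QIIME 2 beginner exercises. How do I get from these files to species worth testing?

You are looking for sequence variants (ASVs) that are consistently more abundant in bound than unbound fractions and scarce in blanks. Assuming paired-end 16S reads, the beginner exercises cover most of the route.

1. Make a metadata sheet listing each sample's fraction, source plant and batch. Import the FASTQ files with a manifest and inspect quality with demux summarize.
2. Remove primers with cutadapt trim-paired, then run dada2 denoise-paired. Truncate where quality falls, but leave at least 20 bases of overlap. If most reads vanish at merging, you probably cut too short.
3. Assign taxonomy with classify-sklearn and a SILVA classifier matching your QIIME version. Remove chloroplasts and mitochondria, then view the taxa bar plots, including blanks.
4. Export the counts and taxonomy to R or a spreadsheet without rarefying. Flag ASVs prominent in blanks, but don't delete everything found there, since real sequences can leak between samples.
5. Add one to each count, convert to proportions and calculate log2(bound/unbound) for each sort. Keep ASVs missing from the unsorted sample on a second list, because rare binders may only become detectable after sorting. Leave these unscored, since they usually lack unbound reads too and the added one would dictate their ratio.
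6. Shortlist five to ten. Reasonable starting criteria are fourfold enrichment in most replicates and at least 100 bound reads. With several replicates, ANCOM-BC2 in R can add statistical support while accounting for pairing. With one sort, treat the ranking as exploratory. Add a few from the second list that recur in bound fractions and are scarce in blanks and unbound fractions. Even apparent contaminants may bind, though that won't prove they live in the rhizosphere.
7. BLAST the shortlisted sequences against NCBI's 16S type strain records. Short reads often resolve only the genus, so record all equally good matches.

Test the candidates from either list that are both convincing and easy to grow first. Isolates from your own rhizosphere material are best, because binding varies between strains. Try R2A and yeast mannitol agar at 28°C for up to ten days, and match colonies to your ASVs by Sanger sequencing. Then stain with the lectin, with and without 100 mM GalNAc, which should block specific binding.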